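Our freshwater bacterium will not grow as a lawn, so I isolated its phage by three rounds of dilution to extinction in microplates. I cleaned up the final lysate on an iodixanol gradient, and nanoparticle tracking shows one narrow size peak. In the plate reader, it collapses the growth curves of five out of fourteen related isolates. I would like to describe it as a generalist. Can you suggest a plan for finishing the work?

Calling it a generalist now could credit one phage with the combined hosts of two. Endpoint dilution, like plaque picking, assumes that phages separate independently, while your gradient and tracker distinguish only density and size. Persistent mixtures are sparsely documented, so check your own stock and attribute the curves to it meanwhile.

Above all, sequence nuclease-treated particles from the assayed lysate deeply and assemble every clean read de novo. Review all viral contigs, their coverage and the unmapped reads. Count circular genomes that have their own terminase, portal and capsid genes. If one accounts for essentially all viral reads, you have one phage within the detection limit.

If you find more, run PCR specific to each on several fresh endpoint lysates. Expand and resequence any with a single marker, or report co-occurring phages if none separates. Look for lysogeny genes, and test uninfected cells for those markers too.

Finally, confirm a rising endpoint titer on each affected isolate. With a mixture, use genome-specific qPCR to learn which member rises above the inoculum.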